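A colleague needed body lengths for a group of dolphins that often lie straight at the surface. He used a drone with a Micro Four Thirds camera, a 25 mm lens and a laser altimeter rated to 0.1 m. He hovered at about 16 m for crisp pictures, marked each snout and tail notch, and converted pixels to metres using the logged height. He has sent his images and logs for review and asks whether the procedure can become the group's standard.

The main change I recommend is to start at 45 m. Length equals pixel count × pixel pitch × height / focal length, so a percentage error in height becomes the same percentage error in length. Tilt and faulty returns over water can make the effective height error 0.3–0.4 m despite the rating. That is about 2% at 16 m, which outweighs marking and posture errors for straight animals. From 40–50 m, expect a third to a half of the scatter, with similar mean accuracy.

That ratio rests on few animals at one site, and height error is the inferred cause, so he should refine the height himself.

1. Photograph floating targets of known length at several heights, using separate hovers. Calibrate the lens, correct for tilt if the altimeter is fixed to the airframe, and smooth spurious readings from the log.

2. Calculate the mean and standard deviation of relative error at each height.

3. Mark images repeatedly to find the marking error k in pixels. Then fit CV² = (s/H)² + (kpH/(fL))² + c² to estimate effective height error s and height-independent variation c. CV is relative standard deviation, H is height, p is pixel pitch in the recording mode, f is focal length and L is body length, with all lengths in metres.

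4. Fly near H = √(Lfs/(kp)), within the permitted and tested range. Substituting the rating for s would put him much too low. Wider lenses, smaller animals or better altimetry do lower the best height.

5. Check bias, spread and landmark visibility on fresh flights.

If he later measures surfacing animals from blowhole to dorsal fin, arching and indistinct landmarks make the benefit less certain. He should convert that distance to total length with a regression suited to the population, since a fixed ratio can add more bias.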